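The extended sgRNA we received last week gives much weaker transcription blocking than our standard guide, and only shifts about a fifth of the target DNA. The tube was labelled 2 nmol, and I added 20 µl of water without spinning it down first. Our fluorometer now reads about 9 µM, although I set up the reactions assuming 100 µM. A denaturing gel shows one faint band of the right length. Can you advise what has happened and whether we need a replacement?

Most likely the dried RNA was stuck in the cap or high on the wall, and the water never reached most of it. Your reading corresponds to about 180 pmol of the expected 2,000, so the reactions received roughly an eleventh of the intended guide. That could explain both the weak shift and the poor blocking, and I wouldn't reorder yet. A single full-length band without a smear also argues against much degradation.

Spin the original tube for a minute, then vortex and invert it so the liquid wets the cap and walls. If too little remains, add a measured 20 µl of nuclease-free water. Leave it for 15 minutes at room temperature, vortex again, spin and remeasure. A large rise in total RNA confirms the explanation.

Check the measurement too, using the RNA assay, a dilution within its range and the molecular weight of the full extended guide. Dyes can misread short, structured RNA, so compare with A260 and run your standard guide alongside on a gel. The faint band does suggest that the amount really is low. If you still have only about 0.2 nmol, the pellet was lost on opening or the tube was underfilled. Send the supplier your readings and gel, and ask for a replacement.

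Either way, 9 µM is enough to test the design now. Recalculate using the measured concentration, heat the diluted guide to 90 °C for two minutes without magnesium, and let it cool. Incubate it with dCas9 for 10 to 15 minutes in your usual binding buffer, at one, two and four guides per protein, then repeat the shift and blocking assays beside the standard guide.

Matching performance means you only had a concentration problem. If binding stays weak with excess guide, the extension is probably interfering with folding or loading. Another tube of the same RNA wouldn't help then, so check for predicted pairing with the spacer or scaffold, and move or shorten the extension. If binding recovers but blocking stays weak, check whether the extension leaves an unpaired 5′ tail. That can let more polymerase through from the PAM-distal side, probably by helping the guide peel off the DNA, so try removing or moving it.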